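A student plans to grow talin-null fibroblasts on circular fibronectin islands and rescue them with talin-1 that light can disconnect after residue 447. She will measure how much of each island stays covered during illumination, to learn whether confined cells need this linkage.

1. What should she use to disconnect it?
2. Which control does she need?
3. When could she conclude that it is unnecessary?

1. She should use AsLOV2(V416L)-Zdk2 with repeated 458 nm pulses, beginning near 3.2 mW/cm². This often collapses fibroblasts within tens of seconds. PhoCl inserts leave them spread despite intense violet light, disguising an essential linkage.

2. She needs identically illuminated cells carrying light-insensitive AsLOV2. If they retract, she should reduce the light.

3. Unchanged coverage is insufficient. She should draw that conclusion only after confirming release, by seeing differently colored tags on the two halves separate, and finding that the cells still hold under mechanical stress.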